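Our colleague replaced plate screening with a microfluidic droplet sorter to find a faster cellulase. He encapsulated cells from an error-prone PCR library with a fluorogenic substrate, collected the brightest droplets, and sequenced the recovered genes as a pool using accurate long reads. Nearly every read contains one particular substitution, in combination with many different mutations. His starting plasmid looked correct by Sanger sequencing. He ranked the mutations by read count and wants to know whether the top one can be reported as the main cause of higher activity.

The ranking cannot support that conclusion yet, because he has measured only what came out of the sorter. A substitution in nearly all of the output may have been in nearly all of the input. A minor plasmid variant, invisible in a Sanger trace, can expand during amplification or cloning while picking up many different companion mutations. Reading the sorted pool more deeply will not distinguish this history from a real benefit.

The most useful addition is a sample of the unsorted library. He should spread a retained aliquot on plates that require only the plasmid and sequence about four arbitrary colonies. If there is room on another sequencing run, deeply reading that aliquot would do the job more precisely and make the colonies unnecessary. The starting plasmid is not a valid stand-in.

Next, he should list the changes in each distinct sorted variant, counting duplicates once when judging recurrence. Silent changes belong on the list, as one that is always linked to the top substitution suggests a single founder.

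Changes that also turn up in the few unsorted colonies are probably background. If their input frequency is f, neutral changes should occupy about that same fraction of the output, and will be present in all of k winners with probability f^k. Absence from a small sample is weaker evidence. Detection among n colonies has probability 1 − (1 − f)^n, so four will usually expose a variant making up half the library but will often miss one making up a fifth. He needs more input sequences before reporting enrichment.

Among the other mutations, he should look for neighboring or chemically similar substitutions. He should then construct each of these, and the top-ranked change, on its own in a colony-purified, verified parent, and assay them against that parent in fresh cells. Any that show no gain should also be tried with the common substitution, on which they might depend.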